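How much of a ranking belongs to the test conditions? I've been reading about mapping open DNA with a tagging enzyme. Warming the reaction beyond its usual temperature improves promoter signal from formaldehyde-fixed nuclei and reduces it from unfixed ones. The usual temperature therefore exaggerates the gap between them.

Then there are transistor sensors built on aptamers, DNA strands that change shape on binding a target. Their response can disappear or reverse with temperature, probably because the unbound strand folds differently. A good aptamer can fail a one-temperature screen. In both cases, a single setting samples each candidate's range at an arbitrary point.

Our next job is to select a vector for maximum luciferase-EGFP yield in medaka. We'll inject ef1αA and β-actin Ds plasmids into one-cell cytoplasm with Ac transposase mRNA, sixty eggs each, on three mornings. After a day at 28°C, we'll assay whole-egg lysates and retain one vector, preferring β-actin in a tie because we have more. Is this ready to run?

My plasmids resemble the nuclei or aptamers, and my fixed setting is the needle's destination. Three mornings would only repeat that setting. Since the lysate includes protein made outside the embryo, I'd be ignoring somewhere a promoter might excel. Indeed, these two tie in cytoplasm, so I'd keep the wrong one.

In yolk, ef1αA gives about 3.5 times its cytoplasmic activity and about five times that of β-actin. I'll add yolk groups for both before starting, with 2–4 nL of 10 ng/µL plasmid and 100 ng/µL Ac mRNA, and 75 eggs each to offset deaths. Nearly all survivors should glow, so I'll choose by lysate activity, expecting ef1αA in yolk to win.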